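Two containers with the same label needn't hold the same thing, and results can follow the container. My reading on pesticide testing makes this concrete. A commercial pack can be well above or below its declared strength, shifting every spray dose by one factor. Good balances and calibrated sprayers reveal nothing, and the error gets reported as the substance's toxicity. What generalises is that careful handling can't verify a starting material.

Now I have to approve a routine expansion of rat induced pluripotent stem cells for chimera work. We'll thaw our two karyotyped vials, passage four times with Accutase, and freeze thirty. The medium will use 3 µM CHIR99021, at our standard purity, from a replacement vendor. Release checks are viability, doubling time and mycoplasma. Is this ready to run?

The replacement inhibitor is taken on trust, like the pesticide, and our release checks could be as blind as the sprayer calibration. None looks at chromosomes. We could turn our only verified cells into thirty vials that we wrongly believe are euploid.

Assaying strength solves the pesticide problem, but wouldn't be enough here, where related impurities are the suspects and their role is unproven.

In rat embryonic stem cells, CHIR99021 of similar stated purity from a different vendor can roughly double aneuploidy by the third passage while the cultures seem healthy. I don't know that induced cells respond alike, but they're close enough that I won't sign yet. One vial stays frozen. I'll divide the other between old and new inhibitor for at least three passages and have about 55 metaphases from each scored blind, which should usually reveal a 25-point drop. If the interval is too wide to exclude an unacceptable loss, we'll score more. Until then, any banking uses the old product.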